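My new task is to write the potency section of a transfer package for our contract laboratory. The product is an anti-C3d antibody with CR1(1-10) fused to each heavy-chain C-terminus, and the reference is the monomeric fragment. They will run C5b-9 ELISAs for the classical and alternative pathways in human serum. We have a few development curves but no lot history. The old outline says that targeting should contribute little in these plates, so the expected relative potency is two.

I can't get to two just by ruling out targeting. The CR1 units are still tied together, and alternative-pathway convertases sit on clustered C3b. Once one unit binds, the other can probably engage a neighbor. That mechanism is inferred, but the practical expectation for this format is about 6 to 12 times the monomer's potency in the alternative pathway. The C4b-based classical pathway should stay near two. If I send out one shared target, the laboratory could fail our best lots and pass clipped ones.

First I'll define the calculation as R = IC50(monomer) / IC50(fusion), separately for each pathway, in moles of intact protein. R/2 is the gain per unit. Both proteins must share a plate and the same serum-dilution convention, so nobody should borrow a published IC50 extrapolated to neat serum. The dilutions must run low enough to capture both of the fusion's plateaus.

Our geometry is the favorable one, so I'll propose limits of about 4-15 for alternative and 1-3 for classical. I'll label them provisional, since they are judgments and tell us nothing about our lot variation. After independent runs of verified lots, we'll substitute the mean of log R plus or minus three standard deviations.

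They also need instructions for failures. An alternative R of 1-3 means checking for clipping, even alongside a classical pass. When both ratios are low, they should suspect overestimated concentration or inactivation. Above range, they should examine reference degradation, concentration error and aggregation.

Before transfer, I'll confirm the pattern by hemolysis and check that the parent antibody doesn't inhibit. A single-CR1 fusion and an untargeted bivalent Fc fusion will let me separate valency from targeting, and C3d binding gets its own test.

Finally, I'll require new ratios if anyone changes the linker, regulator or serum species, or substitutes full-length soluble CR1, which is already multivalent.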